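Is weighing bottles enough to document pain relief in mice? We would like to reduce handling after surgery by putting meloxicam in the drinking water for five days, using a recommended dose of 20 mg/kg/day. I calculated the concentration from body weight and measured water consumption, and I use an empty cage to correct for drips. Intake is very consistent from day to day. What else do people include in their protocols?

Bottle weights tell you how much was drunk, but coverage also depends on when. Mice do most of their drinking overnight, and they eliminate half their circulating meloxicam roughly every 2.3 hours. Work out 0.5^(hours without drinking ÷ 2.3), and you will find that only about a sixth survives a six-hour pause. Expect high morning levels followed by levels below the estimated therapeutic range later in the day. That range is extrapolated from cats and dogs, so check actual pain relief in the late afternoon.

I would avoid your regimen despite the recommendation. Five days at that dose can injure the gut, sometimes severely enough to require euthanasia, with females at greater risk. Fresh or sweeter solution will not remove the gaps, and more drug risks more damage.

Have your veterinarian help you switch drug or route. Carprofen is a better candidate for water, alongside separate perioperative analgesia. For anything untested, measure plasma as each dark and light phase ends on an early and a late treatment day, and check gut histology in both sexes.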